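Anyone studying platelets might take normal spreading on glass as proof of normal contraction. However, partly inhibiting myosin, the cell's motor, greatly weakens its pull and leaves its outline alone. Building that shape probably needs only a little myosin activity.

Mice can similarly perform normally although many neurons in the relevant brain region have lost a receptor, possibly because the others are enough. Recording from individual cells uncovers the loss. Both outcomes demand less than the healthy system provides.

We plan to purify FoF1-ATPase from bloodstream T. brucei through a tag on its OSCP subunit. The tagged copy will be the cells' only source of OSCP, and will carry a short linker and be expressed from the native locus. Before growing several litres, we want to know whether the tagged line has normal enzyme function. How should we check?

Certifying something as normal requires a test that would notice partial failure. An outcome already at its maximum lets large losses through.

| Case | Underlying activity | Undemanding outcome |
|---|---|---|
| Platelet | Myosin pulling | Shape |
| Mouse | Receptor currents | Behaviour |
| Trypanosome | ATP hydrolysis | Growth, potential-dependent staining |

Growth and staining could therefore approve a badly disruptive tag.

**What to do.** Challenge the cells with carboxyatractyloside, which inhibits the ADP/ATP carrier delivering the enzyme's substrate. It is a particular fact of this system that strong subunit depletion shifts its EC50 tenfold or more, but oligomycin's only about twofold. Evidence comes from a few knockdowns, so include one as a positive control. Titrate tagged and parental cells together through ten threefold steps, starting in the millimolar range, and read with resazurin. A harmful tag should lower the EC50. Confirm your verdict by measuring ATP-driven polarisation with safranin O in permeabilised cells.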